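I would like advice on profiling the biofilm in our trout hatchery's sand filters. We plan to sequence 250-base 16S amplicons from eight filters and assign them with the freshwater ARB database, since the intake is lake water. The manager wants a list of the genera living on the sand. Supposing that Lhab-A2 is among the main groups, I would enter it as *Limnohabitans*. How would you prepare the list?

Enter it as Comamonadaceae, Lhab-A2. In one version of that freshwater database, the tribe takes in LimD, a *Limnohabitans* lineage, and GKS16, a lineage related to *Polaromonas*. The label cannot identify a genus on your sand, however exact the match.

If the manager needs more, try placing the sequences among named relatives. Combine them with the tribe's references and named *Limnohabitans*, *Polaromonas*, *Rhodoferax* and *Curvibacter*, and realign everything together in MAFFT. Then check in one bootstrapped tree whether each joins LimD, marked by clones FukuN55 and PIB-25, or GKS16, marked by clones GKS16 and JEG.e1.

Is that sure to work? No. You can rely on the family-level entry, and realignment is a workable approach to the genus question. How well it resolves amplicons as short as yours isn't established, however, so for these reads it is worth a try, and weak support leaves a sequence undecided.

Move a sequence to *Limnohabitans* when its own placement supports LimD, and give the manager the rest under family and tribe.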